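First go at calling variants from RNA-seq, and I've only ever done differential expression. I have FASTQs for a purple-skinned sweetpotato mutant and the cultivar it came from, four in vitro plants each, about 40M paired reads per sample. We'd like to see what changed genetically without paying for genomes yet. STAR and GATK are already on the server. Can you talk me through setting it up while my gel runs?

Use STAR two-pass alignment and GATK, then look for point mutations shared by all four mutants and absent from all four parents, and check each plant separately for large deletions. The catch is that sweetpotato is hexaploid, so a mutation in one copy may appear in only a sixth of the reads.

The diploid Ipomoea trifida genome and its annotation make the simplest reference. Take one sample through first:

- Build the STAR index with sjdbOverhang at read length minus one, and make the FASTA index and sequence dictionary.
- Align with `--twopassMode Basic`, `--outSAMmapqUnique 60` and `--outSAMtype BAM SortedByCoordinate`. Give each plant its own ID and SM through `--outSAMattrRGline`, as GATK needs read groups.
- Run MarkDuplicates, then SplitNCigarReads to handle introns. Skip base recalibration, since you lack trusted known variants.
- Run HaplotypeCaller on all eight BAMs together with `--sample-ploidy 6` and `--dont-use-soft-clipped-bases true`, splitting by chromosome for speed.
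- Flag FS above 30 and QD below 2 with VariantFiltration, but keep flagged calls for review, since single-copy variants can have low QD. Skip the SNP cluster filter in such a heterozygous crop.
- Annotate with SnpEff and export allele depths with VariantsToTable.

Filter on read counts, because hexaploid genotype calls are shaky. I'd start with 40 reads per plant, at least four alternative reads in every mutant, and essentially none in the parents. Many thousands of clean differences across the genome would suggest the wrong parent.

For deletions, take sites heterozygous in all four parents and plot each mutant's allele fractions along the chromosomes, comparing the parents with each other to judge noise. A run of lost or weakened alleles across neighbouring genes suggests a deletion. Keep runs seen in only one plant, since plantlets can be chimeric or carry different deletions.

Run your usual differential expression alongside, watching IbMYB1 and pathway genes such as CHS, DFR and ANS. Colour mutants often involve promoters or transposons that RNA-seq misses, and plantlets may not express the relevant gene at all.

Inspect candidates in IGV and confirm them by amplicon sequencing of genomic DNA, as Sanger can miss one copy in six. For a deletion, test more plants and several tissues, and confirm copy number by digital PCR. If nothing emerges, try RNA from storage root skin next.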